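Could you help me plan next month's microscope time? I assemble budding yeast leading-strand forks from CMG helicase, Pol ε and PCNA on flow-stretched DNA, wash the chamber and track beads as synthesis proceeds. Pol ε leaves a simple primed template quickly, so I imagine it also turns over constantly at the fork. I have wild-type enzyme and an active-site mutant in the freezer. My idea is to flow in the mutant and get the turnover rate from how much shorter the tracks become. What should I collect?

Above all, collect a matched wild-type series. Your mutant may bind and steady the helicase while leaving the working polymerase in place, so tracks could even grow. Nor does a brief stay on primed DNA establish turnover, since helicase contacts can hold a polymerase far longer.

Think of run length as L ≈ v/(k₀(c) + k_ex·c), with speed v, mutant concentration c, spontaneous stopping rate k₀ and displacement constant k_ex. Your plan assumes that k₀ stays fixed.

1. Make sure the mutant also lacks exonuclease activity. Give washed forks no polymerase, wild type or mutant, matching several concentrations. Shorter runs with mutant than wild type suggest exchange. Equal lengthening suggests stabilization that needs no catalysis.
2. Add mutant to CMG alone. Longer unwinding supports stabilization. Measure the unwinding speed too, so that you can tell unwinding from synthesis.
3. Score uninterrupted runs separately from total length across pauses. Start by defining a pause as at least three seconds below one tenth of the mean rate. Estimate resolution from inactive tethers and leave unresolved bins out of exponential fits.
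4. Look for restarts when only mutant is free. They indicate that the original polymerase stayed through the pause.
5. Assemble forks with mutant, wash and supply wild type. Failure to rescue synthesis argues against exchange.
6. Run a bulk time course with saturating mutant. If products grow normally and then stop near the unchallenged single-molecule total length for the same proteins, replacement probably follows dissociation. This also confirms that the mutant competes. Filling a vacancy cannot shorten runs relative to washed forks, because those runs had already ended.

Treat lengthening cautiously if your baseline is close to the resolution. These experiments only infer extra binding to the helicase, and they leave displacement possible at higher concentrations or on the lagging strand.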